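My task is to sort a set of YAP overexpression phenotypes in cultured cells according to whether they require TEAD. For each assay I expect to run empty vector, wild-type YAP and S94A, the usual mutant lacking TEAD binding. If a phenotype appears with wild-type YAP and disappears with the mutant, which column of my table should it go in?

For now, it goes under "needs the mutated region". In MCF-10A cells, S94A weakens association with serum response factor too, and the IL6 and mammosphere responses it loses actually grow when TEAD is depleted. I can't name a partner from that mutant.

For each phenotype I'll keep YAP wild-type and set TEAD1/3/4 knockdown against control shRNA, checking for lower CYR61 and ANKRD1. Cells without added YAP get both shRNAs to expose baseline changes. An entry moves to the TEAD column only when depletion takes away YAP's effect.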